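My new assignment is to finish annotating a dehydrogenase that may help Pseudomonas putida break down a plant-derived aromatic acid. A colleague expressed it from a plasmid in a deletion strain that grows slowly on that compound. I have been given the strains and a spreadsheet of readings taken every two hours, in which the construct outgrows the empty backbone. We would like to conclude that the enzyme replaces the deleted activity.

The conclusion depends on the backbone being harmless, and nothing in this spreadsheet tests that. Empty pBAD30 promotes ϕ80 prophage lysis in E. coli GR536, where an irrelevant insert can relieve the damage and resemble rescue. The mechanism is unknown and the evidence covers one host–vector pair, so I'll check our system without presuming it is affected.

First, and most importantly, I'll widen the comparison to include plasmid-free cells, an unrelated insert and, ideally, a catalytically dead dehydrogenase. If everything grows alike except the empty backbone, our effect is probably an artefact. More replicates of the original pair would just repeat it.

Second, I'll measure OD600 every six minutes and plot it linearly, watching for pauses or drops, especially below about 0.25. Cells could lyse and start recovering between our present readings.

Third, I'll repeat the set in rich medium. A drop that persists there is hard to blame on carbon starvation.

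Fourth, I'll centrifuge samples from around any pause and spot tenfold dilutions of supernatant on soft agar seeded with a sensitive strain. PFU per millilitre equals plaques × fold dilution / millilitres spotted. A blank lawn means little unless the indicator is susceptible. If I know the likely receptor, loss of plaques on a matched knockout would support the phage's identity, and sequencing can confirm the prophage. I'll count viable cells too, since plentiful phage can accompany almost normal growth.

Fifth, if the backbone fails, I'll substitute the dead-enzyme construct or a cloning-site deletion. Should our host have FRT-flanked resistance cassettes, I can try excising them with FLP, which reduces lysis in GR536. Neither change removes a prophage, so the replacement must follow the plasmid-free curve without an early collapse. A backbone that passes can stay.

Finally, I'll accept complementation only if the active enzyme outperforms validated controls specifically on the aromatic acid. Assigning its reaction will need a biochemical assay.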